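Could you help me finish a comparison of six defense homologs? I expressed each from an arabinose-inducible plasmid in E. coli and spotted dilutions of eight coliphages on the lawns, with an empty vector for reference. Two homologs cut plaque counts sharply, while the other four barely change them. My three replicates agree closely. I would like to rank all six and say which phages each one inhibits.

Counts like yours arise because a plaque scores once whether its infections release many progeny or just enough to spread. A homolog can therefore cut yield severalfold and look inactive in every replicate. Before ranking, measure multiplication in liquid for all 48 pairs.

1. Induce all strains identically, confirm that expression does not slow growth, and match exponential-phase densities.
2. Add 0.001 to 0.01 phage per cell. Put the same dose in cell-free medium to measure input.
3. Shake for about three hours. Pilot each phage so that the control amplifies at least a hundredfold without reaching its plateau.
4. Remove cells and titer everything on one permissive, defense-free strain.
5. Calculate R = final titer / input titer and log protection = log10(control R / defense R). Report the mean and uncertainty from at least three biological replicates.

Rank homologs within each phage, with the plating results alongside. Your two sharp reductions already demonstrate protection, but the order could change. Reserve "no defense detected" for pairs that are negative in both assays.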